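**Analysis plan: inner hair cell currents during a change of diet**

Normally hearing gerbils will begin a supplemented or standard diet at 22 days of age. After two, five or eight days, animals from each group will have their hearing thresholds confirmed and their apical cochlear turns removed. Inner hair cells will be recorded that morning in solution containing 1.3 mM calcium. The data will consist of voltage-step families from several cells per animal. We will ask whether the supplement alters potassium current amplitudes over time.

We will use a conventional comparison between age-matched groups. Inner hair cells can lose BK current and regain the immature rectifier I_K1 when resting transduction is suppressed for days, as happens in explants cultured in millimolar calcium. Here the eight days pass inside hearing animals, with the hair bundles bathed in endolymph, and every recording uses fresh tissue. Calcium-buffered cultures and culture-duration controls are therefore unnecessary.

The primary outcome will be BK amplitude near −25 mV, measured 0.7–1 ms after a step from −84 mV. The delayed rectifier will be the current at about 160 ms minus that early value. KCNQ4 current will be the difference between peak and steady inward current at −124 mV.

Each outcome will be fitted with a mixed model containing diet, day and their interaction, with animal as a random effect. Recording quality criteria will be fixed beforehand and applied blind to diet. We will report differences with 95% confidence intervals and interpret them as effects of the supplement in the animal.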